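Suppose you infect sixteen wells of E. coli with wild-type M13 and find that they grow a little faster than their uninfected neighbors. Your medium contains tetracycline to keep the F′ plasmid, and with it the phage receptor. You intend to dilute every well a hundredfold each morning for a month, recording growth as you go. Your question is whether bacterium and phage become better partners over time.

Notice that the tetracycline selects the plasmid, while nothing forces cells to keep M13. Most wells could lose it despite the growth benefit, probably through imperfect inheritance. So at every transfer, add uninfected ancestor, freshly grown from frozen stock, as about 1% of the inoculum, in controls too. That fraction can maintain phage, though it is no proven optimum. Then, every fifth passage and at the end, spot each well's filtrate on a lawn of ancestor, following negatives with PCR. A well can keep growing fast after its phage has gone.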